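In rats given 5,7-dihydroxytryptamine (5,7-DHT) directly into orbitofrontal cortex, tissue serotonin can be indistinguishable from sham beyond three months, even in animals that showed impaired reversal learning. At three weeks, expect a loss of about four fifths. Verifying the lesion only when a long experiment ends could therefore make you discard informative animals and leave depletion during testing unknown. The likely explanation is that serotonin fibers regrow, but this isn't established. Normal late values could also reflect a weaker initial lesion, especially when cohorts differ in anesthesia, analgesia or feeding. Either way, measure depletion when the behavior matters.

1. If possible, start the decisive test about three weeks after surgery. This is a precaution, since it isn't established that later testing weakens behavioral effects.
2. Add at least five lesioned rats and five shams per target region to the same surgery batch, more if assays vary widely. Match infusions, anesthesia, analgesia, feeding and training. A verification cohort is workable, though not shown to be better than other designs, and it verifies the procedure rather than each tested rat's lesion.
3. Choose these rats at random and collect their tissue when the decisive test begins. If depletion must last throughout a long test, plan another collection as it ends. Assay the remaining rats after all testing.
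4. At each time, compare target tissue with the same region in shams. Do not use neighboring cortex as an internal control, because medial prefrontal serotonin can rise after orbitofrontal lesions.
5. Compare percentage depletion between times, using confidence intervals, because a nonsignificant difference from sham doesn't show recovery. If depletion is weak early, correct the procedure before interpreting behavior. If it stays strong, terminal assays will do for the same protocol and duration. If it is strong early and clearly smaller later, keep the verification cohort and retain rats with normal terminal values. That pattern shows recovery, but confirming regrowth requires fiber staining.

This applies to male Lister Hooded rats given 2 μg at each of two sites per hemisphere after 20 mg/kg desipramine. Depletion at other times isn't established, nor is the outcome for females, other strains or other doses. Medial prefrontal lesions remain partly depleted beyond three months. Intraventricular infusion at 20 times the total local dose leaves profound depletion when testing ends.

Rely on terminal assays after such intraventricular lesions. Use them also when a brief decisive test comes just before collection, in which case normal values mean you cannot claim depletion for that test. If weeks or months will separate the start of that test from collection after a local lesion, add the matched cohort before you begin surgery.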